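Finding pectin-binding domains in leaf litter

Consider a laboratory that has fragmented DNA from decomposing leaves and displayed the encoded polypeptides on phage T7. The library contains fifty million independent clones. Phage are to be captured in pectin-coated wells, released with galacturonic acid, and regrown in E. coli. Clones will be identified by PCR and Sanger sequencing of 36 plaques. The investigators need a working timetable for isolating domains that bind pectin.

The timetable depends chiefly on how rare a binder is at the outset. With odds defined as f/(1−f) for clone fraction f, the number of rounds is

n = log(target odds / starting odds) / log(E).

Here E is the enrichment over a whole round, including regrowth. For carbohydrate binders it may be merely 10 to 15, possibly because binding is weak and recombinants grow slowly. A clone present at 2 × 10⁻⁸ therefore requires six or seven rounds to make up a tenth of the pool, and eight should be scheduled.

Stopping at three to preserve diversity leaves such a clone below one in 10,000, far beyond the reach of 36 plaques. Long selections do narrow the pool, so retain a sample of every round.

Because published support for any general E should not be assumed, measure it locally. Seed insertless phage with a known binder at several dilutions, including the lowest frequency sought, and score successive rounds by PCR.

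Recurring inserts, confirmed by sequencing, indicate enrichment. Only assays of purified protein establish binding.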